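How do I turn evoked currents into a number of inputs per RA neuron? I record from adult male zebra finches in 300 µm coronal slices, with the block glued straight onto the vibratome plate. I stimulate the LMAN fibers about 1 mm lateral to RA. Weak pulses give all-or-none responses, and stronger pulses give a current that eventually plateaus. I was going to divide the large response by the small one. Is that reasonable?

The maximal evoked current includes only fibers that remain continuous between the stimulation site and the neuron, so a count is useful only when the slice follows the pathway. That causes trouble for HVC inputs to RA, which can be severed in straight parasagittal sections. People measuring those should try a ramp of about 26°, with the hemisphere dorsal side down, and judge it by the maximal current.

You are stimulating LMAN fibers from the lateral side in coronal slices, which is already the appropriate preparation for that pathway. The ramp angle belongs to the HVC projection. Keep your mounting as it is and do the division you planned.

1. Block fast inhibition, and keep the solutions, temperature and holding potential the same for weak and strong stimulation. LMAN synapses rely heavily on NMDA receptors, so voltage and magnesium concentration strongly affect their amplitude.

2. Leave the electrode about 1 mm lateral to RA. If you have an array, pick the contacts giving the biggest response.

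3. Lower the intensity until between a quarter and three quarters of trials fail. Average only the successes, since including failures would shrink the single-fiber current and inflate the count.

4. Increase the intensity to reach the plateau, then triple it. Accept that plateau only if the current grows no further.

5. Average the single-fiber currents across your adult cells, and divide each neuron's maximum by this mean.

6. For cells with both measurements, also divide the single-fiber current by the maximum. Average those fractions and take the reciprocal. A large disagreement between the two estimates is a reason to inspect the individual traces.

When you write it up, state that you assumed the currents add linearly. Describe the result as a minimum number of LMAN inputs, as you would for any count made in a slice.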